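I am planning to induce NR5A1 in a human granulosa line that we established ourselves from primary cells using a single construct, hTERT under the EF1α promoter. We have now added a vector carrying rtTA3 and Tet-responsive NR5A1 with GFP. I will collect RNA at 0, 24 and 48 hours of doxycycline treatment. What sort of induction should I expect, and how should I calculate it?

Expect a low baseline followed by a rise of roughly 10-100-fold, with the exact size depending on the clone and dose. That forecast fails when a host already makes tTA, as lines immortalized with Tet-Off can, because tTA activates the promoter without drug. Your line was made with constitutive hTERT alone, so it has no source of tTA and the ordinary Tet-On plan applies.

Grow the cells in tetracycline-free serum and harvest treated and untreated wells at each of your three times, using independent cultures as replicates. Choose primers that distinguish the transgene from endogenous NR5A1, and include controls without reverse transcriptase.

For each sample, take transgene Ct minus reference Ct as ΔCt. Fold induction is 2^(untreated ΔCt − treated ΔCt), so the expected rise corresponds to a drop of about three to seven cycles. GFP should brighten alongside it.

Once you see that untreated expression is a small fraction of the treated level, use those wells as your uninduced controls. Include doxycycline-treated GFP-only cells when you move on to phenotypes.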